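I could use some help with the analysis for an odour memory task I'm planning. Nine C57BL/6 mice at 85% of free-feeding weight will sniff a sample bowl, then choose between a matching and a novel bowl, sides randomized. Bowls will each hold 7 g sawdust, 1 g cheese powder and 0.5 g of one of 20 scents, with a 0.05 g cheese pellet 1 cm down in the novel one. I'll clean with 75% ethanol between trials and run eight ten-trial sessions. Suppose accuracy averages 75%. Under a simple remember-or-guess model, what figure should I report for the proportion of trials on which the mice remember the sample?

In a remember-or-guess model, a mouse remembers the sample on a proportion p of trials and then chooses correctly. On the remaining trials it guesses between two bowls and is right half the time. Accuracy is therefore p + (1 − p)/2, which rearranges to p = 2 × accuracy − 1.

This requires that a mouse with no memory of the sample performs at 50%, so it is worth asking whether it could simply smell the reward. Each bowl already contains 1 g of cheese powder, twenty times the mass of the pellet, along with a strong added scent. The pellet adds only about 5% more cheese, buried under 1 cm of sawdust and with far less exposed surface than the powder. It is very unlikely to provide a usable cue against that background. Randomizing sides prevents a position preference from raising accuracy, and cleaning limits scent marks from earlier trials, so 50% is a reasonable guessing rate.

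For the uncertainty, calculate p for each mouse from its 80 trials, then give the mean and confidence interval across the nine animals, since the 720 trials are not independent.

At 75% accuracy, p = 2 × 0.75 − 1 = 0.50. Report that the mice remember the sample on an estimated **50% of trials**, with lucky guesses supplying the other 25 percentage points of correct choices.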